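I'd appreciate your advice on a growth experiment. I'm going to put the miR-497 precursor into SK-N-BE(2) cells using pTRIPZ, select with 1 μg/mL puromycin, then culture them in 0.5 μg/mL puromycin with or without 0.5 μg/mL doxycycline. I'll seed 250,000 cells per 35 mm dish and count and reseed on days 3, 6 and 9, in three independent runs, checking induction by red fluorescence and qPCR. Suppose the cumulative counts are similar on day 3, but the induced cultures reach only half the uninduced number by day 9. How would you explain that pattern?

The timing fits the way an inducible microRNA works. After you add doxycycline, the precursor has to be transcribed and processed, and existing target proteins have to decay or be diluted. That can take two or three days, so similar counts on day 3 are unsurprising. A modest difference then compounds. Reaching half the control number means losing one doubling over six days. If your cells double roughly every 30 to 40 hours, that is about a 20 to 30% reduction in net growth rate.

The alternative I would weigh is doxycycline itself, since only the induced cultures receive it. It can inhibit mitochondrial translation, and that effect could also appear after a delay. However, marked growth inhibition generally needs several micrograms per millilitre or more. At 0.5 μg/mL, subtle metabolic changes are possible, but losing a quarter of the growth rate in ordinary glucose-rich medium is unlikely. The burden of making red fluorescent protein is likewise usually too small to explain a twofold gap. A non-silencing pTRIPZ line grown with and without doxycycline would check both, and I would expect little separation between its curves.

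Puromycin is unlikely to be responsible either. Both groups get the same maintenance dose, half of what they survived during selection, and resistance comes from a constitutive promoter.

Provided the qPCR confirms induction, I would read the pattern as miR-497 moderately reducing net cell accumulation, with an initial lag followed by compounding over successive passages. Counts alone cannot tell you whether the cells divide more slowly, die more often or reattach less well. EdU incorporation and an apoptosis assay around day 6, including the floating cells, would help distinguish these.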